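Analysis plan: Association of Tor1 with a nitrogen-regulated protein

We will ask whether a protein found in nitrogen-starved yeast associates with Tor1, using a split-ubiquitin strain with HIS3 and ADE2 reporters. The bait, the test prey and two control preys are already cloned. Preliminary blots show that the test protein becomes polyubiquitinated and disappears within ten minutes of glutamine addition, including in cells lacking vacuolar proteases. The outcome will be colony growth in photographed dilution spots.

The primary analysis will use agar containing 75 µM MG-132, 0.5% DMSO and, to allow uptake, 0.003% SDS. The blots point to proteasomal clearance in fed cells, which would make a negative on ordinary medium uninformative. We will not use rapamycin, as it targets our bait and may protect the prey only at doses that prevent growth.

Tenfold dilutions of all pairs will be spotted on −Leu/−Trp and on separate histidine and adenine selections, each duplicated with DMSO and SDS but no inhibitor. Plates will be photographed on day three at 30°C.

We define an interaction as growth exceeding the negative control on the same selective plate, given similar growth on −Leu/−Trp. A signal confined to inhibitor plates will be described as consistent with masking by degradation, and tested by in vitro binding. A negative will be accepted only after an immunoblot confirms prey accumulation.

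The dose is provisional because the evidence for it is qualitative and narrow. We will lower it if controls grow poorly with the drug but normally without it.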